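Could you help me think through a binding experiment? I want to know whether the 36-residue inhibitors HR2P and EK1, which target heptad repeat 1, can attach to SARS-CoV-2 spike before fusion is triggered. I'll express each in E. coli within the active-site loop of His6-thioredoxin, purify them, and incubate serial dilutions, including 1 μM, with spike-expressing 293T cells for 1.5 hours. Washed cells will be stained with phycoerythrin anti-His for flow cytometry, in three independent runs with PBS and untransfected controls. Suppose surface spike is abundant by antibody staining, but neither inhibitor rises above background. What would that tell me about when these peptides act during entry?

The tempting reading is that heptad repeat 1 (HR1) only forms its binding grooves after triggering, so the peptides have nothing to grip beforehand. That is structurally reasonable, but a negative result supports it only if your constructs can bind HR1 when it is available.

One concern is that thioredoxin, at about 12 kDa, is roughly three times the size of either peptide. Bulk alone is unlikely to abolish binding, though. The grooves lie on the outside of the HR1 coiled coil, and a partner attached at one end through a flexible linker can swing clear.

The insertion site matters much more. These peptides bind as a central helix with extended flanking residues, leaving their ends roughly 5 nm or more apart. Thioredoxin's active-site loop holds both ends of an insert within roughly 1 nm of each other. The peptide therefore cannot lie along its groove unless the scaffold unfolds or the loop is cut. A short segment might still make contact, but such weak binding is unlikely to survive washing. I would expect both constructs to read as background whether or not HR1 is exposed, and neither your controls nor abundant spike staining would reveal why.

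So this result would tell you essentially nothing about when the peptides act. Remake them as terminal fusions with a flexible linker, or use synthetic peptides tagged at one end. Confirm that those exact reagents bind an HR1 target, such as a five-helix bundle, and inhibit spike-mediated fusion. Then compare cell staining with and without soluble ACE2, with the inhibitor present during triggering at 37°C because the intermediate is transient. Use ACE2 without a His tag. Binding only after triggering would then support action on the fusion intermediate.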